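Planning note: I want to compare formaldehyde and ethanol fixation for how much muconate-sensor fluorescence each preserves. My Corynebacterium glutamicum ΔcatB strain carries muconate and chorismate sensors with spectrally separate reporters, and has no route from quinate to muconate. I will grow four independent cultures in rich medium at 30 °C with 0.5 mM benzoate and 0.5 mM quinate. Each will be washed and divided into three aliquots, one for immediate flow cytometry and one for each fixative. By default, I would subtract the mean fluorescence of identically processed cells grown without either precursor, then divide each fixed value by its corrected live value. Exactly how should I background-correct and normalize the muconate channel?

The quantity wanted is the fraction of sensor fluorescence that survives each fixative. The measured signal comprises autofluorescence, basal reporter expression and induced reporter expression. Fixation can change autofluorescence, and ethanol and formaldehyde need not change it equally, so each treatment requires its own blank. The identically processed, precursor-free cells provide this.

Those blanks also contain basal reporter, so subtracting them removes some real sensor fluorescence. However, it is removed from both the live and fixed values, leaving the induced signal in each. Basal and induced reporter are the same protein and should survive in the same proportion, so the ratio is unaffected. The same reasoning covers slight induction by the rich medium.

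A second concern is that the blank omits quinate as well as benzoate, which might suggest using a quinate-only blank. Quinate cannot become muconate in this strain, though, and any chorismate response appears in a spectrally separate reporter. If quinate indirectly alters how much muconate reporter accumulates, that change is shared by all three aliquots of a culture and cancels in the ratio. At 0.5 mM in rich medium, neither precursor is likely to shift autofluorescence appreciably, and washing removes what remains in solution.

There is therefore little risk of bias in the default calculation, and it should be used as planned. For each culture and fixative, take arithmetic means of the muconate channel on a linear scale and calculate retention as (fixed with precursors − identically fixed without precursors) / (live with precursors − live without precursors). Report the four retention values per fixative with their mean and spread, and compare the fixatives as pairs within each culture.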